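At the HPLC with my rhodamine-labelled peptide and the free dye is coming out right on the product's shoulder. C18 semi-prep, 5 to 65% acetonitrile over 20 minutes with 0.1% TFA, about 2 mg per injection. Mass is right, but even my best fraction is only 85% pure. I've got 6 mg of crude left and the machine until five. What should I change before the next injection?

Flatten the gradient around your product and halve the load. You're running 3% acetonitrile per minute, which is steep for a close pair.

- Estimate the percentage at which the product elutes, allowing for dwell and column volume.
- Load at 5%, ramp over two minutes to about 8 points below that value, then run 0.5% per minute for 25 minutes. Wash at 95% and re-equilibrate.
- Inject 1 mg in the weakest solvent that dissolves it, since a plug of DMSO or acetonitrile broadens peaks.
- Collect 15 second fractions, watching 214 nm and about 550 nm. Free dye has less 214 nm absorbance relative to its colour.

If that separates them well, return to 2 mg injections, allowing about 45 minutes each. If the shoulder remains, try an isocratic hold about 3 to 5 points below the new elution percentage, or a phenyl-hexyl column for different selectivity. Check the shoulder's mass too, because mixed-isomer rhodamine gives two labelled products of identical mass.

If time runs short, save the remaining crude and remove the dye first on Sephadex G-10, or G-25 for peptides above roughly 5 kDa. Keep your 85% fractions, which you can dilute threefold with aqueous 0.1% TFA and reinject.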